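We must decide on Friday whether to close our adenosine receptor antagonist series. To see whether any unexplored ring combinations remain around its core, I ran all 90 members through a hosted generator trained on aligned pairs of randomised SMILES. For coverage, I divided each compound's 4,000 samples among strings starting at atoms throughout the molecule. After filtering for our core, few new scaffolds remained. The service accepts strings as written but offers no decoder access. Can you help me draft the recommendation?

Hold the recommendation until you have rerun this with the shared core at the front of every input. A left-to-right generator trained on aligned pairs probably copies the opening and experiments further along. Scattering the starting atoms often places your core in the region being edited, and your filter then discards those products.

Find the core atoms in each antagonist. Generate many spellings using RenumberAtoms and canonical=False, and inspect _smilesAtomOutputOrder. Choose one that opens with the core and completes it with the least interruption. Starting on a core atom is insufficient, since the string can immediately wander into a substituent. Spend all 4,000 samples on that spelling, at temperature 1.2 if available. You cannot force a prefix, but reordering should deliver most of the benefit.

This advice rests on little evidence, so compare both runs for core retention and for recovery of known scaffolds other than each input's own. If both improve, base Friday's recommendation on whether the new run's unfamiliar scaffolds merit synthesis. If the generator still misses most existing scaffolds, its silence cannot justify closing the series.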